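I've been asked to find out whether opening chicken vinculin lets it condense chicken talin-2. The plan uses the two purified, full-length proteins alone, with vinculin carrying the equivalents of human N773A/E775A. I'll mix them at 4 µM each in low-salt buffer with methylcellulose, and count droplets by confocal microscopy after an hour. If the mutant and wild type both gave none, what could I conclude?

I would be removing one restraint and watching only a distant consequence. If another restraint can keep things as they were, nothing changes, and the one I removed gets written off. I remember this from assays on non-replicating HIV particles. When they are only lightly permeabilised, they make DNA without the capsid stabiliser IP6, possibly because leftover membrane supports the core, so IP6 seems less necessary than it is.

My counterpart to that membrane would be a second head–tail contact. Human vinculin has one, and N773A/E775A leaves it holding. I suspect that the chicken protein does too, in which case I could dismiss opening without ever having tested it. Two blank samples would show only that these substitutions are insufficient.

Human vinculin condenses closed talin-2 when both contacts are disrupted, by N773A/E775A together with K944Q/R945Q/K1061Q, and its talin-binding D1 domain is no substitute. I'll locate those residues by alignment and compare full-length wild-type, head-only, tail-only and combined chicken variants, from 1 to 6 µM in 50 mM KCl. The human fivefold mutant will be my positive control. If my suspicion is right, only the combined chicken variant should give droplets.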